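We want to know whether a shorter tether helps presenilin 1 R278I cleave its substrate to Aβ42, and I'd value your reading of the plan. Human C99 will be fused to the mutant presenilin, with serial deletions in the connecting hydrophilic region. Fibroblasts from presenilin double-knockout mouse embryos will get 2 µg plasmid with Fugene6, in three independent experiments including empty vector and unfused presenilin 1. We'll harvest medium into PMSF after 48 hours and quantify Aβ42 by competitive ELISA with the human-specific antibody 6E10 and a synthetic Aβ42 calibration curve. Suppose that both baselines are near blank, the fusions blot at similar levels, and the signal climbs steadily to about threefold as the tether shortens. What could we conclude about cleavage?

It helps to follow one tethered C99 molecule through the 48 hours. If it reaches the active site, it is cut near the cytosolic face and trimmed stepwise until released. R278I trims poorly and favours Aβ43, so a substrate delivered more efficiently need not emerge as Aβ42. While waiting, it could also be cut by alpha-secretase, releasing a short N-terminal fragment without any presenilin cleavage.

Once in the medium, it faces hours of possible degradation, which PMSF at harvest cannot undo. That loss should be broadly similar across constructs and is unlikely to create a steady threefold trend.

The decisive moment comes when it meets 6E10. This antibody binds near the N-terminus, around residues 3 to 8, and a competitive assay requires only that epitope. Aβ38, Aβ40, Aβ42, Aβ43 and the alpha-secretase fragment can all compete. Calibrating with Aβ42 sets the units but confers no specificity. With this mutant, other species could easily supply most of the signal and the entire rise. Your blank controls cannot exclude that, because neither contains human C99.

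You could conclude that shorter tethers release about threefold more 6E10-reactive material at similar fusion levels. Increased cleavage is plausible, but you would not have shown increased Aβ42, or even that gamma-secretase is responsible. I would use end-specific sandwich ELISAs for Aβ40, Aβ42 and Aβ43, or immunoprecipitation with mass spectrometry, and compare the longest and shortest tethers in catalytically dead D385A versions.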